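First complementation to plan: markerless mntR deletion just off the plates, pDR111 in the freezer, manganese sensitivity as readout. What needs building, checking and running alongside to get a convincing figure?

Put mntR under IPTG control at amyE and show that it restores manganese tolerance while the empty vector does not. Allow two to three weeks.

1. Restreak the deletion, sequence a PCR product across the scar, and confirm loss of any cassette or helper plasmid. Also run a PCR with both primers inside the deleted sequence, since integration and excision with vectors such as pMAD can leave a copy elsewhere despite a correct scar. Include parent and water controls, and amplify an unrelated locus from each candidate. Freeze two independent isolates lacking the internal product. Avoid added manganese, including sporulation medium, because it selects suppressors.

2. Clone mntR with a ribosome binding site, since pDR111 does not supply one. Select in E. coli on 100 µg/mL ampicillin and sequence the plasmid.

3. Linearize the construct and empty vector in the backbone, transform each into wild type and mutant, and select on 100 µg/mL spectinomycin. Leave added manganese out of the competence medium.

4. Confirm double crossovers by loss of the halo on iodine-stained starch plates and PCR for both junctions, insert size and absence of backbone. Check the neighbouring ldh locus too, where pDR111 integration can delete about 250 bp. Recheck the mntR deletion with flanking primers.

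5. Find a dose that separates wild type from mutant, starting with 0, 10, 30, 100, 300 and 1,000 µM MnCl2 in LB. Use a fresh, filter-sterilized stock and one batch of medium throughout.

6. At that dose, try 0, 10, 100 and 1,000 µM IPTG. Include it in the precultures so MntR is present before the challenge.

7. Grow all four strains to mid-log, adjust to OD600 0.1, and spot 5 µL of tenfold dilutions with and without manganese and IPTG. Photograph after overnight growth at 37 °C.

For the figure, pair the spots with growth curves from three biological replicates, and confirm rescue in the second isolate.

Rescue without IPTG is unsurprising because the promoter leaks, so the empty vector is your decisive comparison. If rescue is partial or induction impairs growth, use mntR with its native promoter in pDG1662. If there is none, rebuild the deletion to exclude a second mutation.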